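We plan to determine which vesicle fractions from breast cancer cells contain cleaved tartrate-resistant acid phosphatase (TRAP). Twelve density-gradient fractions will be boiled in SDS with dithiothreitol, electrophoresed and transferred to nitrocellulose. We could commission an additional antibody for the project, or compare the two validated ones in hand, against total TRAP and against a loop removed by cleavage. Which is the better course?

Identifying a product by the antibody that it fails to bind can be risky, since a site that is tucked away gives the same blank as one that has gone. In fixed cells, vesicles can stain for total TRAP without loop staining even when no cleaved form is detectable, probably because folding or a partner hides the loop. Subtracting those images overstates cleavage.

That kind of concealment requires the protein to keep its shape or its partners. Your samples lose both on boiling with detergent and reductant, before they meet an antibody. The gel also separates the cleaved chains from the longer precursor.

I recommend the pair in hand. Probe duplicate blots, assign the full-length band recognised by both antibodies to precursor, and assign bands of the expected smaller size, recognised only by the total antibody, to cleaved TRAP.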